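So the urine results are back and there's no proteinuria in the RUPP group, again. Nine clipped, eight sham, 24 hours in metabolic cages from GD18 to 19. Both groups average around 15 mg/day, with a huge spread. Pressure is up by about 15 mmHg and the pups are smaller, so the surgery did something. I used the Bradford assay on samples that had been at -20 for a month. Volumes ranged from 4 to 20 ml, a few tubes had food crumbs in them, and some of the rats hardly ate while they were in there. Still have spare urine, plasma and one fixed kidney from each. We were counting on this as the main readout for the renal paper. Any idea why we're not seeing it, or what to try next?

There may be little proteinuria to find. It's inconsistent in RUPP even when hypertension and growth restriction are present, and your pressure rise is fairly modest. Noisy collections could also hide a small difference, since food adds protein, poor intake alters excretion, and Bradford picks up normal urinary proteins. Storage is a lesser concern, though -20°C can lower measured albumin.

I'd run a rat albumin ELISA and creatinine on the spare urine. Thaw once, mix, spin, and test a few dilutions first. Compare albumin to creatinine ratios and daily albumin excretion, with and without the contaminated tubes. Unusually low daily creatinine flags incomplete collections. If the spread tightens and the groups still overlap, accept that there's no substantial albuminuria.

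Next, measure plasma creatinine enzymatically or by LC-MS and calculate clearance for the complete collections, since filtration can fall without a protein leak. Have PAS sections scored blind for glomerular swelling and capillary narrowing, saving some cortex for electron microscopy if the fixation allows.

For another cohort, acclimate the rats to the cages before surgery, collect into chilled tubes, and store spun aliquots at -80°C. I'd build the paper around measured GFR, such as FITC-sinistrin clearance, and report the protein result as it stands. If proteinuria is essential, sFlt-1 infusion or L-NAME may suit you better.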